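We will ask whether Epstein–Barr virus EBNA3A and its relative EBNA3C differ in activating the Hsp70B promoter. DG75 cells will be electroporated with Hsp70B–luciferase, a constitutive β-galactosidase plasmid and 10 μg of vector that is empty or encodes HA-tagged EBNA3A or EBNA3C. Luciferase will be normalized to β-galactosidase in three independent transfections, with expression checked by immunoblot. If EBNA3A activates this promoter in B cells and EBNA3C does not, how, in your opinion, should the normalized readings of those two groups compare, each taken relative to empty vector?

Dividing luciferase by β-galactosidase corrects for differences in electroporation efficiency, and empty vector sets the baseline at 1. Because Hsp70B responds to misfolded protein, it is reasonable to wonder about the HA tag. To create a false difference, however, this nine-residue epitope would have to destabilize EBNA3A, a protein of over 900 residues, while sparing the identically tagged EBNA3C. That is unlikely, and the immunoblot will show whether a flat EBNA3C reading simply reflects poor expression.

If the hypothesis holds, EBNA3A should give normalized activity clearly above both empty vector and EBNA3C across the three transfections, while EBNA3C should remain at about 1.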